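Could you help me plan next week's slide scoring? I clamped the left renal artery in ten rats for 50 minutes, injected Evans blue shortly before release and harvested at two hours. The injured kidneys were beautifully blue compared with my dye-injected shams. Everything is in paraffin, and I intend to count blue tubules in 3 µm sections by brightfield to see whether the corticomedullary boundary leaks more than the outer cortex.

Immunostain those sections for albumin before you count anything. Leaked dye can be invisible at that thickness in paraffin, however blue the organ was, so both zones could falsely look intact.

Compare the percentage of tubules with luminal or diffuse cytoplasmic staining in each zone, leaving out vessels and small droplets. Quench peroxidase and run no-primary and DAB-only controls, since hemoglobin mimics signal.

Keep one neighboring section unstained. Its blue red cells trace blood that arrived during reperfusion, and its tubules let you check this advice, which rests on limited evidence.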